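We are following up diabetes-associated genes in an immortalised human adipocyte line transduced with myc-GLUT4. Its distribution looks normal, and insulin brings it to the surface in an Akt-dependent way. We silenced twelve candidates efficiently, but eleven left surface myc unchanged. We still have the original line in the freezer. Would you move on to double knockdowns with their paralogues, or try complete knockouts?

Thaw the original line before doing either. So far you know only that myc-GLUT4 was unaffected. An added transporter can respond normally to insulin and inhibitors yet miss the consequences of gene depletion. The direct evidence comes from one construct in mouse adipocytes, so check whether it holds for yours.

Validate an antibody to extracellular GLUT4 in the original cells. LM052 is a sensible starting point for human adipocytes, and its signal should fall after GLUT4 knockdown. If no antibody works, use plasma membrane fractionation supported by glucose uptake.

Next, silence about ten known regulators, including RAB10, STX16 and TRARG1, to similar depths in both lines. At zero, submaximal and maximal insulin, measure native surface GLUT4 in the original cells, surface myc in the transduced cells, and surface transferrin receptor in each. Express everything relative to non-targeting siRNA and regress transduced responses on original responses.

Trust myc if its slope is close to one and replicate noise explains the scatter. If it is flat while the receptor tracks well, blame the reporter. Retest your eleven candidates on native GLUT4 before pursuing redundancy.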